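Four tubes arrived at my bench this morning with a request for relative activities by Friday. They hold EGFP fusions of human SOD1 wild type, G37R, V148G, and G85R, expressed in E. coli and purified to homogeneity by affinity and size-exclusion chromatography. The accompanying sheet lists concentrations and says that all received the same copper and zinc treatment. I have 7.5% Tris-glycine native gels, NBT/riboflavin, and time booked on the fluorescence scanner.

Does the tag matter here? It would in mouse cell lysate, where endogenous SOD1 migrates close to SOD1-EGFP and contributes clearing that the fluorescence scan never shows. There I would switch to tdTomato. These samples are purified recombinant proteins, however, so no mouse enzyme is present. I will use them as supplied.

First I will run serial dilutions to find a load that gives linear fluorescence and clearing. Then I will put all four proteins on one gel, with G85R as the expected inactive control, and run at 4°C for 30 minutes at 60 V followed by 2.5 hours at 125 V. I will scan before staining and align the two images.

For each lane, I will divide background-subtracted clearing by the fluorescence of the same bands, treating monomers, dimers, and oligomers consistently. Dividing by the wild-type value gives the requested relative activity, and the dimer fractions will get their own column.

Identical metal treatment does not guarantee identical copper occupancy, so I will describe the results as activity per soluble fusion in these preparations.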